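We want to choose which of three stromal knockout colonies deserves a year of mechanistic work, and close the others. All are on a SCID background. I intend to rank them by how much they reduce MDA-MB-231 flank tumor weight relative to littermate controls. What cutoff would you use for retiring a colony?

Get mammary fat pad weights before setting any cutoff. Host integrin α11 loss reduces this line's growth in the fat pad without a detectable subcutaneous effect, so your ranking could discard a useful gene. Retain the flank as well, because Rag1-null strain differences are detectable there and not in the fat pad.

Compare each knockout with its controls at both sites in separate females, matching age, implantation procedure and pain relief. Test each genotype-by-site interaction and rank the colonies within each site. Shortlist any with a convincing effect at either.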